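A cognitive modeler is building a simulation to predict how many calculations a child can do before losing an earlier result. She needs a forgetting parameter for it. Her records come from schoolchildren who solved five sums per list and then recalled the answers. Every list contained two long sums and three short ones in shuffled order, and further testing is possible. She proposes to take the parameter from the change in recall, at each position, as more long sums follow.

Give each answer's own sum length a separate term before exporting any parameter. Children recall long-sum answers worse, although the retention clock starts only at the solution.

Let L equal 1 for a long-sum answer and 0 otherwise, and let N count later long sums. Scoring against the child's stated answers, write:

logit(P) = child intercept + categorical position + session + bL + dN.

Expect both b and d to be negative. At the first position, her lists force N = 2 − L. Therefore:

bL + dN = 2b + (d − b)N.

Her proposed slope there is d − b. It vanishes when the costs are equal and turns positive when the own-sum cost is larger, so the simulated children would remember for too long. At other positions, the shortfall is roughly that cost times the difference between delay conditions in their share of long-sum answers.

She should add lists with independently chosen lengths and varying numbers of long sums, fit both terms, and carry both into the simulation. The parameter d still includes interference as well as time.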